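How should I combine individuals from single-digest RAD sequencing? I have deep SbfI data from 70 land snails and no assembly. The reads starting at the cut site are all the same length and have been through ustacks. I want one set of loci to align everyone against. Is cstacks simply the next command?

Use ustacks twice instead. With deep coverage, most shared loci can vanish in cstacks without any error message. Put every snail's consensus sequences into one FASTQ, using unique snail-tagged names and dummy high qualities. Cluster it with `-m 1` (one record is one locus), starting at `-M 2 -N 4`. Keep clusters found in 35 or more snails. Before mapping, run all-against-all blastn and reduce each group with at least 98% identity to one sequence, or split alleles will mask heterozygotes. The evidence comes from plant GBS, so try cstacks alongside and screen for repeats.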